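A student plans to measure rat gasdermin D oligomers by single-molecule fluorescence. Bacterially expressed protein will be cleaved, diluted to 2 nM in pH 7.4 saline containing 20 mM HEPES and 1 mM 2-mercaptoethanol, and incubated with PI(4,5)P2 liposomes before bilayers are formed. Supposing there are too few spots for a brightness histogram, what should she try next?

Begin with whatever is both abundant and taken for granted. A component that outnumbers the reactants sufficiently can govern their behaviour through weak effects alone. Thus strong phosphate buffer, harmless to a bacterium by itself, can sharply deepen growth inhibition by organic acids, possibly through ionic strength.

The unexamined component here is mercaptoethanol, and sparse spots could be mistaken for low membrane affinity. Common reductants at 1 mM can suppress stable association of nanomolar mouse gasdermin D. Laboratories do not all agree, and the rat protein may differ, so this is a hypothesis to check.

She should hold the protein at 2 nM and repeat with and without mercaptoethanol, clearing any carried in with the stocks. DTT and TCEP are unsuitable substitutes. If the reductant is responsible, omitting it should raise the number of spots per area, and only after that comparison should she interpret sizes. Before restoring any cysteine protection, she should test for S-acylation by hydroxylamine-dependent thiol capture, since expression in E. coli does not exclude it.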